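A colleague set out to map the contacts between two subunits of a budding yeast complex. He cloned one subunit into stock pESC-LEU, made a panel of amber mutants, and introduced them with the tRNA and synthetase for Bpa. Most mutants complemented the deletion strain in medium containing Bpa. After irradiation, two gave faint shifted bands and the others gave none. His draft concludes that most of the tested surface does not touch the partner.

The negative sites cannot yet be interpreted. Stock pESC-LEU carries the tRNA3-Leu gene beside its marker, and this gene is reported to greatly reduce Bpa incorporation. Real contacts could therefore have been missed. Complementation does not settle the matter, because readthrough can yield functional protein without Bpa. Whether the extra tRNA misreads amber codons or disturbs the engineered tRNA is unknown.

The work should be repeated with the backbone repaired first.

1. Find the tRNA gene in the actual sequence, since maps may omit it. It begins 463 nucleotides before the LEU2 start codon. Search any alternative LEU2 vector as well.
2. Check that HpaI and SfoI cut nowhere outside this gene. Excise the segment between them, purify the backbone, and join the blunt ends. If the sites are unsuitable, delete the gene by inverse PCR while preserving the LEU2 promoter.
3. Sequence across the deletion and confirm that transformants grow without leucine.
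4. Replace the galactose promoters with the target under its own promoter. Add a C-terminal triple FLAG tag followed by a non-amber stop codon.
5. Make a few single amber mutants, including one at a known contact, and retain the parent as a control.
6. Blot cells grown with and without Bpa, starting at 0.5 mM. Plenty of full-length protein in its absence signals background readthrough.
7. Expose cells on ice to 365 nm light, giving about 54 kJ per square meter over 15 minutes. The known contact must produce a shifted band only when both Bpa and light are supplied.
8. Once that control works, rebuild the remaining mutants. Read negatives cautiously, since Bpa reaches only about 3 angstroms.

The evidence for interference concerns one multicopy vector and gives no fold change. He can gauge the effect himself by running an identical amber construct on the stock and repaired backbones.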